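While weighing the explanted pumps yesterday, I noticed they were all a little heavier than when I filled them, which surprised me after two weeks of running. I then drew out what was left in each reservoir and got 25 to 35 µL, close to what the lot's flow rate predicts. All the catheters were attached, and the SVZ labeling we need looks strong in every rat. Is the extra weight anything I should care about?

No, the extra weight is expected. An osmotic pump works by drawing water from the surrounding tissue through its outer membrane into a salt layer, which swells and squeezes the reservoir. The solution that leaves is replaced by incoming water, so the pump doesn't get lighter as it runs. Water held in the membrane, along with any tissue or fluid clinging to the outside, can easily leave it a little heavier. Weighing is useful for confirming the initial fill, but it can't tell you how much was delivered.

The checks that do matter all agree:

- The residual 25 to 35 µL is close to the prediction for your lot, so the pumps put out about the right volume. Some spread is normal, partly because aspiration never recovers every microliter.
- The catheters were still attached, so the route to the delivery site stayed connected.
- The SVZ labeling is strong in every rat, which is the most direct evidence that the label reached the cells you care about.

For your records, subtract each residual from its fill volume and divide by the hours of pumping, including any priming time, to estimate the average flow rate. In the methods, you can give the lot's nominal rate and say that delivery was verified by residual volume and catheter inspection at explant. Keep all the animals in and carry on with your analysis.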